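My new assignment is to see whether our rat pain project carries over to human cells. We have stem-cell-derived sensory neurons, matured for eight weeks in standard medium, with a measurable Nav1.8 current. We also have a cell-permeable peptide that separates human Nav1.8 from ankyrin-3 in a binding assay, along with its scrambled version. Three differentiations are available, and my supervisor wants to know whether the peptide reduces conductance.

The natural first try is overnight peptide followed by patching straight from the medium. That could make a working peptide look inert. In rodent neurons, the reduction appears after sensitization or injury and is missing at rest. Protein kinase A probably sends extra channels to the membrane, where ankyrin-3 shields them from endocytosis. Nothing has sensitized my cultures, so I must do that myself.

1. I will pilot 250 µM 8-Br-cAMP for 30 minutes at 37°C on scramble-treated cells. Total sodium conductance is the clearer check, since it can roughly double while the tetrodotoxin-resistant part rises by half or less.
2. I will find a peptide concentration that stimulated cells tolerate, and apply it or scramble 24 hours ahead.
3. Most coverslips will receive the cAMP treatment immediately before recording. I will stagger them and keep sessions equally short in case the effect wanes. Smaller groups of both treatments will stay unstimulated.
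4. Alternating treatments, I will patch cells under 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, with 60–80% series resistance compensation. From −70 mV, I will step for 100 ms to voltages between −60 and +60 mV, 10 mV apart.
5. I will compute Gmax = Imax/(Vtest − Vrev), using peak current density, its test voltage, and my sodium reversal potential. Each main group needs about 16 × (SD/difference)² cells.
6. I will compare the stimulated groups, adjusting for differentiation. An interval showing a reduction means activity. One excluding my preset minimum effect means failure, provided sensitization worked. Anything else means repeating.

A drop at rest would send me looking for toxicity or direct block. The rodent evidence is slim and human cells may differ, so I need both states to check that the pattern transfers.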